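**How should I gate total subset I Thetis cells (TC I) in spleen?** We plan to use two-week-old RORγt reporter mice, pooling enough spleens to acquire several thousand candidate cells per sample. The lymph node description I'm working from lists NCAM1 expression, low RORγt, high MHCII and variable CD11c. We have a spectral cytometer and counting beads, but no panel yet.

**Best answer**

Most people would worry about counting noise with such rare cells, but several thousand events takes care of that.

Look instead at the fact that your subset only weakly displays its family's defining marker. Making such a trait a condition of entry removes real members from the low end. In bacterial community sequencing, for instance, a minimum-abundance rule that spares every member of an evenly mixed control deletes scarce but real organisms elsewhere.

A conventional RORγt-positive Thetis gate could do that to your dimmest cells, and you would underrate the spleen as a home for TC I. In mesenteric nodes at your age, it excludes about 40–50% of them, and RORγt fate mapping fails to retrieve the majority of those. Whether spleen behaves alike needs checking.

From live CD45+ singlets, exclude TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C and Siglec-F-high cells. Count CXCR6−, MHCII-high, NCAM1+ cells with no RORγt condition. Then validate the gate by sequencing both reporter fractions, which should each match TC I if it transfers to spleen.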